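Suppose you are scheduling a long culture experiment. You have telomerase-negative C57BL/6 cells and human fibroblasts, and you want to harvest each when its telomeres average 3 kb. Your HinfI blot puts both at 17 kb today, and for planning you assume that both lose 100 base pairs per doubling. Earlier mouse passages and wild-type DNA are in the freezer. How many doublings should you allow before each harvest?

It is tempting to say 140 for both. But your target is a repeat length, and the blot measures repeats plus subtelomere. In these mice, that addition is roughly 10 kb. You really start near 7 kb, so you have about 40 doublings. Human fragments carry only a few extra kilobases, so those cells have much further to go.

Every kilobase of error moves your harvest by ten doublings, so measure the offset. Digest your mouse series, quantify it fluorometrically, and load one pulsed-field gel equally, adding a constant-field 0.7% gel for short samples. Denature and probe. Sum each lane's background-subtracted intensities ODᵢ to get I, and calculate mean length as M = I/Σ(ODᵢ/Lᵢ), with Lᵢ the fragment length.

Now fit M = S + kI within each gel, and check that the lines are straight and their intercepts agree. What remains at zero signal? The subtelomere remains, and that is S. Your forecast is (M − S − 3)/0.1 doublings, with the uncertainty in S carried through. Forecast the human harvest using its own offset.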